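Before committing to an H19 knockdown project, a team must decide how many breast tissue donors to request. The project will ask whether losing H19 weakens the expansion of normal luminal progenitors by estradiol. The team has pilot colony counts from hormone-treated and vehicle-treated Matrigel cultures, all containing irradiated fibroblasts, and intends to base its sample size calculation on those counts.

Irradiated fibroblasts can raise progenitor frequency nearly twofold without added hormone, leaving little estradiol response for a knockdown to remove.

Let R be the estradiol-to-vehicle ratio of colonies per epithelial cell plated. Complete loss of response changes its logarithm by ln R. For 80% power at two-sided 5% significance, donors needed are approximately 8s²/(ln R)², where s is the standard deviation of paired differences in log ratios. Small samples need a t-based correction. As feeders pull R from around two toward one, the requirement soars.

Estimate R and s afresh without feeders, using 50,000 progenitors per 50 µL gel so that they persist. Allow one week for establishment and another for 10 nM estradiol or vehicle, then assay colonies on feeders. Support for masking is slim and inconsistent across labs, so include cocultures with equal progenitor numbers.

In cells without knockdown, examine PGR, GREB1, H19 and ESR1 collectively at 24 hours, and consider treatment day seven. Expect PGR induction, but never drop a donor solely for flat PGR and TFF1.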